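When a target is recognised by one trait, members lacking that trait disappear from the record. Richelia, a cyanobacterium living inside diatoms, is normally counted on filters by its orange fluorescence. In some blooms it fluoresces red, for unknown reasons, and blends with its host's chloroplasts. Occupied hosts seem empty, even while orange symbionts in other species show that the microscope works. What generalises is that seeing some targets says nothing about those unseen.

Apply this to a new case.

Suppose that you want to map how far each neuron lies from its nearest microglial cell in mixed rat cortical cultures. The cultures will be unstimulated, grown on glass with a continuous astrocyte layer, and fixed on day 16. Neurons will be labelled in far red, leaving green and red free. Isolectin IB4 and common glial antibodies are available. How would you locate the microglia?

A nearest-neighbour map needs every member of a varied population, so a label that favours one form will open false gaps.

| Plankton count | Culture map |
|---|---|
| Orange fluorescence | Bright IB4 staining |
| Visible symbionts | Round, activated microglia |
| Red symbionts | Faint, ramified microglia |
| Host chloroplasts | Background, probably astrocytic |

An IB4 map would probably overstate distances, making neurons beside ramified cells look isolated. Hidden symbionts must be found by crushing their hosts, but here a different label is enough.

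Locate the cells with Iba1 or CD11b, which reveal both forms, because IB4 can leave ramified microglia almost invisible in mixed cultures. Use rabbit anti-Iba1 overnight, starting at 1:800, with a Cy3 secondary and a nuclear stain. Choose fields at random and mark every nucleus inside a positive cell body. Use green IB4 only to tag the round subset.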